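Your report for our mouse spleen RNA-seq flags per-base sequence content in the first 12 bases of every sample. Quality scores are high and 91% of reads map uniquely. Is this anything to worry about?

No, this is normal for RNA-seq, and with high quality scores and 91% unique mapping your data look good on these measures.

The pattern comes from library preparation. The random hexamers used to prime cDNA synthesis don't bind with perfectly equal efficiency, so reads start at some sequences more often than others. That skews the base composition over roughly the first 12 positions, and tagmentation-based kits leave a similar signature. The check assumes an even composition along the read, so almost every RNA-seq library trips it. Seeing it in every sample is what you would expect from a shared protocol.

You don't need to trim those bases. They are real transcript sequence, and removing them only shortens the reads without changing which fragments were captured. Because the bias is shared across samples, it has little effect on differential expression. The exception is a kit whose instructions call for removing a UMI or a few leading bases, in which case follow those. If you quantify with Salmon, the --seqBias option models the effect.

Go ahead with counting, then check on a PCA plot that replicates group sensibly. With spleen, it's also worth glancing at the share of reads from haemoglobin genes, since differing red cell content can add variation between mice.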